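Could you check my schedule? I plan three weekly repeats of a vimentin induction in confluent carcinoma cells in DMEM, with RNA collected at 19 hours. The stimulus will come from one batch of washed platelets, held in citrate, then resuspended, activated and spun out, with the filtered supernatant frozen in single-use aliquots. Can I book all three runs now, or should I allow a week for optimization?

My first thought was that a stimulus moving from protective buffer into culture medium may be set off before it arrives. With intact platelets, DMEM's calcium can weaken vimentin induction, probably for that reason. I would then reserve a week to titrate EGTA just before platelet addition, since about 2 mM can help and over 3 mM can nearly extinguish the response.

But early activation requires platelets that have yet to activate. Yours will have released their contents and been removed before anything enters the well, so there is nothing left to trigger.

Book all three runs in ordinary DMEM, without EGTA. Thaw a fresh aliquot each week, include matched vehicle wells, and keep the 19-hour harvest.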